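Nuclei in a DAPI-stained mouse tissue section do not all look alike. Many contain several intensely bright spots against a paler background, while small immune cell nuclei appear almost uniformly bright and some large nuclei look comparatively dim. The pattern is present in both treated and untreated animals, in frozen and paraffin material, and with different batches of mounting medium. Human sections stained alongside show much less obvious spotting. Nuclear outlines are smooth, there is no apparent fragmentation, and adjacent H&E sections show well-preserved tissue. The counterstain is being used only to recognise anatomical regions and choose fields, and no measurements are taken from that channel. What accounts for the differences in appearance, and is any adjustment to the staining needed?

This is normal DAPI staining of mouse tissue, and no adjustment is needed. The differences reflect how DNA is packed.

1. The bright spots are chromocentres, clusters of tightly packed heterochromatin from around the centromeres. In mice these contain large blocks of AT-rich major satellite DNA, and DAPI binds preferentially to AT-rich sequence.
2. Small immune cells, particularly lymphocytes, pack their genome into a very small, condensed nucleus, so the spots merge into overall brightness.
3. Large nuclei usually have more open chromatin spread through a greater volume, and a thin section contains only part of each, so they look dimmer.
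4. Human satellite DNA is organised differently and forms less conspicuous clusters, which explains the smoother appearance with the same staining.

Apoptotic nuclei would typically be shrunken or broken into dense, rounded bodies. Your smooth outlines, well-preserved H&E and consistent pattern across groups and preparations give no reason to suspect damage or an artefact.

For finding your way around, set the exposure so that the pale nuclei are visible and let the brightest ones saturate, which is harmless when you aren't measuring that channel. The variation is useful, too, because lymphoid aggregates stand out as landmarks at low power. Keep choosing fields on DAPI before looking at your markers, as that helps limit selection bias.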